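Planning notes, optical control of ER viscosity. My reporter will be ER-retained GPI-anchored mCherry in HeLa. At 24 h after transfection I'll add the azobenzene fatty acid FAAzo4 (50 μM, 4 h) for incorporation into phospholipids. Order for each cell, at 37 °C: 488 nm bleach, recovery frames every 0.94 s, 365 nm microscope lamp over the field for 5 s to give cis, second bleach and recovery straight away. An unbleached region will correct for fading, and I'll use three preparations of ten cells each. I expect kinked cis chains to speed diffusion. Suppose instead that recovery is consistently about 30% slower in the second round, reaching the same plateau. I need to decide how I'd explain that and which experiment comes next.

By the first bleach, the cell has had four hours to incorporate FAAzo4, largely in the trans form, into its ER phospholipids. It then receives a local bleach, a period of imaging and five seconds of ultraviolet light. Thermal relaxation of this kind of cis azobenzene takes far longer than a recovery measurement, so little is lost before the second round.

The ultraviolet pulse could itself slow the reporter. That would require substantial crosslinking, ER fragmentation or a change in temperature. Heating should be slight, dissipate quickly and, if anything, speed diffusion. Cells absorb weakly at 365 nm, and azobenzene spends its excitation mainly on isomerization, making it a poor photosensitizer. Crosslinking or fragmentation severe enough to slow recovery by 30% would also tend to trap some reporter and lower the plateau. A brief pulse at ordinary lamp intensity and an unchanged plateau make damage an unlikely explanation.

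The second 488 nm bleach also drives cis chains back towards trans in the spot. However, the surrounding ER remains cis-rich, and lipids diffusing at roughly a square micrometre per second replenish a small region within seconds. Provided recovery is imaged with mCherry's usual yellow-green excitation, further switching should be modest. This local reset would shrink the difference between rounds without reversing its sign.

The likeliest reading is therefore that switching to cis really reduces the reporter's mobility, consistent with higher effective ER viscosity. A cis azobenzene is bulkier and more polar than a natural cis double bond, and may alter interfacial packing or lipid organization instead of simply loosening the chains. The next experiment is a trans, cis, trans sequence, using field-wide blue light to switch back, alongside cells without FAAzo4 given identical illumination. Recovery should speed up again after blue light and remain steady in the controls. An independent membrane probe would then show whether the change extends beyond this reporter.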